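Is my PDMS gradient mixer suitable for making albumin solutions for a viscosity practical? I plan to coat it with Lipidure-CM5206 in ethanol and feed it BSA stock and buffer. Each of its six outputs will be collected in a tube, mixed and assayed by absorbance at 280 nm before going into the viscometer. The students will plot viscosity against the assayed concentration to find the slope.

Go ahead with the mixer and coating you describe. Blank the spectrophotometer with your buffer, dilute an aliquot of each output into the linear range, and calculate concentration as absorbance divided by the product of extinction coefficient and path length. Multiply by the dilution factor and give the students that value.

The coating solvent matters when someone takes the concentration from the stock and flow ratios, or needs a known dose inside the chip. Lipidure laid down from ethanol alone can leave PDMS walls that still collect albumin, so the real concentration may fall below the calculated one. Those users should apply 0.5 wt% polymer from 1:9 (v/v) ethanol/chloroform, which cuts adsorption.

You, however, assay each solution after it has left the device. Any albumin that stays behind is already missing from the tube when you read it, and the viscometer receives that same solution. Wall loss might move a point slightly along the curve, but it cannot give that point the wrong concentration. Keep the ethanol coating and fit the slope to the assayed values.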